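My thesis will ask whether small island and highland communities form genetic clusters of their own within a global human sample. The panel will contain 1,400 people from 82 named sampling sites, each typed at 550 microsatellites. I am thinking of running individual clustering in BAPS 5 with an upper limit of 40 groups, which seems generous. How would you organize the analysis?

Any way of grouping your 82 sites is also a way of grouping your 1,400 people. With the same individuals, markers and model, both kinds of partition are scored on one scale, the log marginal likelihood (logML), so the sites give you a cheap target.

You need that target because a limit of 40 is too low for the default search on a global human microsatellite panel this large. BAPS 5 can overlook around half the clusters, so an island's failure to separate could simply reflect the search.

Leave the uniform prior in place, run site clustering ten times at K = 30, and note the top logML. Use the winning partition to initialize individual clustering at the same K, if your software offers that option. Failing that, increase the limit into the high hundreds, and be willing to pass 700. Don't stop merely because an island splits off, as new clusters emerge while the score is still short.

Once individual clustering equals or exceeds the target, use its best partition to see which communities stand apart.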